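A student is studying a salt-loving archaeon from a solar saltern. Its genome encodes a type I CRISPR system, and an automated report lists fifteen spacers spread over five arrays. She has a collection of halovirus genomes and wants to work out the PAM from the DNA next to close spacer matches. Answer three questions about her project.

Such lists arise when software estimates a repeat and labels everything between its copies as spacer.

**What can go wrong in small arrays?** The repeat may be called too short, leaving its remainder in every spacer.

**Why would searching immediately then fail?** About three quarters of the leftover bases mismatch real targets, so strict filters reject them. Leftovers at the 5′ end also cover the PAM's position.

**What should she do beforehand?** She should align distinct, consistently oriented spacers from one repeat family at each end, and restore any nearly invariant terminal run of several bases to the repeat.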